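It is tempting to read poor antigen presentation after Sec22b knockdown as a measure of how much dendritic cells need delivery from the endoplasmic reticulum. Yet the knockdown can also strip out endosomes containing IRAP, possibly by misdirecting traffic. Since presentation depends on that enzyme too, the intended route may be overrated.

Deletion mapping invites a related mistake. A protein missing a long internal stretch may be expressed and perform one task, yet lose another that resides next to the gap, possibly because that neighbour changes shape. The deleted stretch then appears indispensable. The mechanisms differ, but in each case unintended damage is charged to the intended target.

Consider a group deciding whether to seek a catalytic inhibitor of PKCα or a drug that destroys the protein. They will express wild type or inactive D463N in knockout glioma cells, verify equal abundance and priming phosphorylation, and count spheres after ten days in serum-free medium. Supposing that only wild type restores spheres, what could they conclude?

Their intended target is phosphate transfer. The counterpart of the lost endosomes, or the disabled neighbour, is whatever PKCα does through its conformation. If spheres depend on that, the group could pursue inhibitors of a reaction the cells do not need.

They could conclude only that D463N fails to rescue, through lost catalysis or altered conformation. Despite normal priming, it binds ATP over 1,000-fold more weakly than wild type and can be regulated differently. D463H is equally inactive, loses only about 100-fold in affinity, and can reproduce or amplify wild-type behaviour. Results elsewhere are mixed, so the contrast needs checking locally.

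Unlike a deletion, a point mutation cannot be made smaller, so they should vary the replacement. They should test both alleles at matched levels, measure ATP affinities by titration, and compare turnover after activation. If even a normally regulated mutant fails, they should corroborate with acute inhibition, allowing that ATP-competitive drugs also alter conformation.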